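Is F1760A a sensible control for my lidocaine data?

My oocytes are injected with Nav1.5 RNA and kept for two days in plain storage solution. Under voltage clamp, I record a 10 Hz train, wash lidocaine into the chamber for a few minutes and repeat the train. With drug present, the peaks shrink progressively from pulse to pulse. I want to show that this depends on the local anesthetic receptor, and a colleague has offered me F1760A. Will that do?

Yes, take the F1760A construct. It becomes a misleading choice when cells spend many hours in a drug and the outcome is extra current after washout. With mexiletine, for example, that chaperone-like increase remains in F1760A and is lost in Y1767A. Your oocytes first meet lidocaine in the recording chamber, and their current declines during a train. That is ordinary use-dependent block, for which F1760 is the leading residue.

Inject wild-type and mutant RNA into oocytes from the same batch, keeping expression low enough for good voltage control. Choose a holding potential at which both constructs are fully available, and allow complete recovery between trains. Run the same train before and during lidocaine in every oocyte.

For each train, calculate the fractional decline as 1 − (last peak ÷ first peak). Compare the extra decline caused by lidocaine between constructs. You should see much less in F1760A, which would support action at the receptor. Record inactivation curves as well, since a gating shift can change apparent drug sensitivity.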